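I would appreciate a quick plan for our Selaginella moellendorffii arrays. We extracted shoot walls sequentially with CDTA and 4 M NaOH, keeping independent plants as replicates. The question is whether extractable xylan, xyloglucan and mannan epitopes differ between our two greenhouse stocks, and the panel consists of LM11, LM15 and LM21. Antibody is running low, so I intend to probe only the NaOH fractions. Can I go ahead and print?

Yes, print the NaOH fractions as you intended. The familiar division of antibodies goes wrong in spikemoss when pectin is the target. Its pectin epitopes come out mostly in alkali, where even JIM5 still detects homogalacturonan, so confining pectin probes to CDTA can suggest a false absence. All three of your antibodies recognize hemicelluloses. In spikemoss those signals fall almost entirely in NaOH, which makes your allocation the right one.

1. Adjust the extracts so that corresponding spots represent the same starting mass of wall.
2. Print a dilution series for every plant, with both stocks and solvent blanks on each array.
3. Probe separate arrays with LM11 for xylan, LM15 for xyloglucan and LM21 for mannan, and include one without primary antibody.
4. Subtract background and compare the stocks at a dilution where neither is saturated, one antibody at a time.

Present the outcome as a semi-quantitative comparison of extractable epitopes. The CDTA fractions can stay frozen, as this question does not call for spending antibody on them.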